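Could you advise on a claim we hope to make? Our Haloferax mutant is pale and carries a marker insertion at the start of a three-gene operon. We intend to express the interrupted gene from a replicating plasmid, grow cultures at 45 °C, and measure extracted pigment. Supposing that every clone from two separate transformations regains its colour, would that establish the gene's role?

All those clones would share one feature, an introduced sequence that can pair with the damaged one. Repetition guards against chance accidents, but a side effect built into a treatment can recur as faithfully as the intended effect.

In your cells, a crossover could reconnect the two later genes to a promoter. Uniform colour might reflect their activity, and you would assign pigment production to the wrong gene.

In a bacterium, a replicating plasmid bearing only the disrupted gene can restore downstream expression throughout independent transformants, probably by recombination. Whether your archaeon does likewise needs checking. Measure both later transcripts in the cultures used for extraction, with wild-type, mutant and empty-vector references. Test the coloured clones for vector-to-chromosome junctions, and for repair with primers beyond the cloned region. Claim that the gene suffices if colour returns while those transcripts stay absent. If they reappear, claim only the operon.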